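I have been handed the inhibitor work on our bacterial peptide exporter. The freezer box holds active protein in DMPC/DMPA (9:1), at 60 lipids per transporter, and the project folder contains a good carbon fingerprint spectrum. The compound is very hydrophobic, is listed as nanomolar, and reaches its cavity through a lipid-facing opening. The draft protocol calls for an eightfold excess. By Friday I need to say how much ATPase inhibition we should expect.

My working prediction is almost none. Eight equivalents sounds generous, but that assumes the compound gets to the cavity. In these short, saturated lipids, the necessary dose can be some 30 times higher than in a native-like membrane, perhaps because even a greasy molecule can penetrate poorly. There is little evidence on how widely this holds, so I need my own titration.

The essential job is to make a second preparation in POPE/POPG (4:1), alongside the usual one, with 60 lipids per transporter in both. I will try 1, 3, 10, 30, 100 and 300 equivalents, since ending at 100 might leave me with a flat line. Every tube gets one hour at room temperature, and every rate gets divided by the solvent control for its own lipids.

How crowded could the membrane become? The upper limit on the drug's mole fraction is R/(R + L), where R and L count drug and lipid molecules per protein. Eight equivalents gives 8/68, about 12%, while 300 gives 300/360, about 83%. At that top dose I could mistake aggregation or a damaged bilayer for specific inhibition. I would much rather change lipids.

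If the curves differ, I will make protein-free vesicles of each mixture in heavy water, with one drug per five lipids, and run proton magic-angle-spinning NOESY at mixing times of 50 to 400 ms. Weaker drug-to-chain cross peaks would support poorer penetration, though mobility affects them too. I still will not know whether headgroups, chain length or saturation matters, because I am changing all three.

For structural samples, I will use the mixture that responds at a low dose, at the ratio I have verified. A switch means checking basal activity and the fingerprint, then recording a new inhibitor-free reference. Otherwise I might credit the drug with shifts caused by lipid.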